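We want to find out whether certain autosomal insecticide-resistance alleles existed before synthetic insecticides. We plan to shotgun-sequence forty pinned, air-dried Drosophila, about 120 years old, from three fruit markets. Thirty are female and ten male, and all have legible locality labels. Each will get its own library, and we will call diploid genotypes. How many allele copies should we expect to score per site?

Your ceiling is eighty, but that treats large and small dried bodies as equally well preserved. Tissue goes on breaking down while it holds water, and a larger body probably holds it longer, which can outweigh having more DNA to begin with.

Three quarters of your flies belong to the larger sex. If their coverage is thin, you will miss heterozygotes, and could declare a rare allele absent with more confidence than you have earned.

In old pinned Drosophila, weak libraries can fall mainly among females, whereas a male of just 1 mg often gives a good genome. The cause isn't established and results vary among labs, so begin with a shallow run and compare insert length, mapped fraction and duplication by sex within each market.

Until then, assume ten to fifteen weak females and one weak male, and keep most spare sequencing for the females. Top up anything under 10× depth or 80% breadth if unique molecules remain. For genomes that stay weak, call only the most frequent base and count one allele. Should none recover, expect about 64 to 69 copies, and fewer where coverage has gaps.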